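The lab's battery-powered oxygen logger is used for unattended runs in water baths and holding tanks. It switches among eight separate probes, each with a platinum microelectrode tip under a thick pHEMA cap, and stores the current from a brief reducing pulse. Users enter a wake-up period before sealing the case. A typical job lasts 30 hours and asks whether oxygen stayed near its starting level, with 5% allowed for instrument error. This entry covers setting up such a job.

Every stored value comes from reducing oxygen at the platinum, and doing so repeatedly can raise the response of a tip under thick pHEMA. Reaction intermediates may change the polymer, although the cause is unproven. The gain can approach two-thirds per day with a 2-minute period, while staying near 3% with an hourly one. A pause that replenishes oxygen therefore does not guarantee a stable probe.

1. Set 60 minutes as the default. A 600 µm cap takes roughly 40 minutes to complete 90% of its response, so extra readings reveal little. Events lasting minutes require a faster membrane.

2. Limit the total pulses per probe, because this matters most. Divide the allowed percentage drift E by the percentage gain per pulse k, provisionally 0.1. A 5% allowance buys 50 pulses, which over 1,800 minutes means a period of at least 36 minutes.

3. Establish k for these probes, because the provisional value is thinly supported and may change with coating, potential or pulse length. Run at least three probes at the proposed period and three others hourly for all 30 hours. Keep oxygen and temperature fixed, and exclude protein so that fouling cannot offset the gain.

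4. Average the closing 5 seconds of each pulse and fit a line to magnitude against time. Compute k = 100 × slope × period / initial magnitude. Agreement between the groups supports treating drift as a cost per pulse.

5. Extend the period if the probes climb or separate too much. They drift by different amounts, so a single correction serves them poorly.

6. For samples containing protein, assess fouling with infrequent pulses beside a buffer control. This isolates the loss of sensitivity.

7. Record air-saturated values at deployment and recovery. A higher final value suggests pulsing drift, and a lower one suggests fouling.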